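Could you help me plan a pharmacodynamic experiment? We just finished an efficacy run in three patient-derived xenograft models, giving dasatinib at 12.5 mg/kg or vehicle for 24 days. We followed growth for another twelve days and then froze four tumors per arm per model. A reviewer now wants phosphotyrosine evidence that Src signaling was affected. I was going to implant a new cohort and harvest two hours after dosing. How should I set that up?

Analyze your frozen tumors first. Although dasatinib clears quickly, a course that long can leave signaling suppressed for one to three weeks, so day twelve may already answer the reviewer. Include any tumors that regrew, and do not screen by RNA, which can miss the effect.

Normalize to the immunoprecipitation supernatant and take log2(treated intensity / mean vehicle intensity) per model. Expect Src family kinases, their substrates, DDR1 and ephrin receptors to decline together. That expectation rests on limited evidence, so implant the new cohort if your profiles prove inconclusive.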